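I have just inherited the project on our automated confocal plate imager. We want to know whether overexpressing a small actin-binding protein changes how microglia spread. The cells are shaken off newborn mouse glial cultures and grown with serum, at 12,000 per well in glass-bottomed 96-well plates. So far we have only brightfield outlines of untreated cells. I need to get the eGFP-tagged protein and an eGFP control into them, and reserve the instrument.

My instinct is to price an evolved capsid and book a week out, since microglia supposedly resist AAV. But neonatal mouse cells in serum take up ordinary AAV-DJ well, and single-stranded genomes express within two days. A week would only age my cultures.

So I will order both inserts in single-stranded AAV-DJ under CBh. On Monday I plate on collagen IV in DMEM, 10% FBS and 10 ng/mL CSF-1. On Tuesday I transduce, and on Thursday I image, safely inside four days.

Each well needs 12,000 cells × 5 × 10^4 genomes, or 6 × 10^8. Dividing by a working titer of 2 × 10^11 per mL gives 3 µL. I should set exposures for a weak, uniform signal.

Support comes from one lab, and others have had mixed success. I will therefore bracket the dose threefold on each lot, count green cells and keep the lowest usable dose. I also want qPCR for Nos2, Ptgs2 and Il1b, where virus-only wells should match untreated ones and LPS wells should rise. That won't exclude interferon effects. If the pilot fails, I will try mRNA.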